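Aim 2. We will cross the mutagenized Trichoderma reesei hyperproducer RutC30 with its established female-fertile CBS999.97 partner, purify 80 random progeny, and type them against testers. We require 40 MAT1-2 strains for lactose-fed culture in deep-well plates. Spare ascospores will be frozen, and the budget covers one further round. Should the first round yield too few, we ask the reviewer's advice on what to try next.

Review. The figure of 80 applies a ratio that holds at meiosis to individuals that must then germinate and withstand purification. Wherever a parent carries many mutations and rearrangements, some offspring may fail those tests, taking linked alleles with them. A shortfall of that kind is systematic, and it returns with every fresh sample.

In this pairing the scarce class is MAT1-2, which makes up roughly a quarter of viable progeny. Spore death from RutC30's rearrangements is a plausible but unproven explanation. The first round should therefore give about 22 strains. The applicants might blame luck, type another 36 to find the missing 18, and exhaust their budget while still about eight short. Nor should they take comfort from the reported MAT1-2 bias among high producers. That is an enrichment over a low baseline, and even the top third of secretors are mostly MAT1-1.

The fallback should drop the 1:1 assumption and use the frequency among all viable progeny of these parents. Plan on 0.27, and compare it with the first round's fraction and binomial interval. Forty MAT1-2 strains require about 148 isolates in total on average, 183 for 95% assurance, or 226 at a cautious 0.22. I recommend budgeting for 226 in all, which means 146 more from the frozen spores. Divide that by the establishment rate to get the number of germlings to pick.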